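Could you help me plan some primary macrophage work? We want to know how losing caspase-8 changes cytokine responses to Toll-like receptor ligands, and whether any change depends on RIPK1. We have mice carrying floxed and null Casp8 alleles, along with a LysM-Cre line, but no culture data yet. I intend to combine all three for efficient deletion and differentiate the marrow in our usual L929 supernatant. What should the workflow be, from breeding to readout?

Leave the null allele out, and change the growth factor too. Flox/null usually improves deletion because Cre has only one copy to remove. Early myeloid progenitors depend on caspase-8, however, so quick loss may kill them and select for cells that never recombined. Two floxed copies may delay complete loss until the cells can survive it. L929 supernatant adds an uncertain M-CSF dose and undefined components.

1. Breed Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox littermate controls.
2. Grow marrow in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and **100 ng/mL recombinant M-CSF**. That is roughly five times the routine dose. Reduce it only after comparing both yield and deletion.
3. Leave necroptosis unblocked during differentiation. Continuous necrostatin-1 or Ripk3 deletion would suppress much of the phenotype you want to measure.
4. On day 6, replate in six-well plates at 1.75 million cells per well. Compare yield and macrophage markers between genotypes, and verify deletion by PCR and immunoblot.
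5. On day 7, add 10 ng/mL LPS, 5 µg/mL imiquimod or 5 µg/mL CpG. Give parallel wells 30 µM necrostatin-1 at the same moment to test RIPK1 dependence.
6. Collect at 3, 6 and 12 hours for cytokines and LDH. Include untreated wells, since deficient cells die more even at rest.

Expect higher IL-6 and TNF, lower IL-10 and IL-12/23p40, and IL-1β release without added ATP.

Labs have had mixed success, and neither the timing explanation nor the need for so much M-CSF has been tested directly. Try the whole combination on a small scale first. If yield or deletion stays poor, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that it may change the response.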